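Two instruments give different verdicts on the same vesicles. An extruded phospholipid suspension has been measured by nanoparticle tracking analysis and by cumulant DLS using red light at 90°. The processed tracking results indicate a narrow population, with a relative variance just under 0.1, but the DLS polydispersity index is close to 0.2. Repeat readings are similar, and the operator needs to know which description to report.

**Likely cause.** Look for a thin-shell intensity conversion in the tracking analysis. Although meant to make the techniques comparable, it commonly yields a relative variance around 40% lower than the DLS index, apparently by muting the smallest and largest vesicles. It brings the means no closer overall.

**Remedy.** Remove the conversion, and do not quote its output as evidence of uniformity. Use the number distribution from iterative maximum likelihood. Divide each count by the total to get pᵢ, then find m = Σpᵢdᵢ and RV = Σpᵢ(dᵢ − m)²/m² over the bin diameters dᵢ. RV should usually come within about 0.05 of the index, with m equal to the cumulant diameter or up to 20% smaller. If both widths exceed 0.1, report the sample as polydisperse and name each weighting.

**If the mismatch persists.** Check for a forced lognormal fit, which also tends to narrow the result. Then inspect for aggregates and test both instruments with monodisperse beads.

**Scope.** This guidance is untested for other angles or particle types. For those, evaluate both weightings against DLS on several preparations.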